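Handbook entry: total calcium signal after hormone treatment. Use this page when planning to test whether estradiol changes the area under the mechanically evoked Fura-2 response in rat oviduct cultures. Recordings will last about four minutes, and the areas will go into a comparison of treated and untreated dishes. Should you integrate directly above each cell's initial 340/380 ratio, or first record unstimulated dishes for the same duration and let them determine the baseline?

1. Record full-length unstimulated fields from both groups first. The two channels can decline unequally, and a fixed baseline turns the resulting ratio drift into area.
2. Compare traces with and without background subtraction, which may suffice. If drift becomes negligible, keep a constant baseline.
3. Otherwise, try fitting D(t) = a·exp(−bt) to at least 10 seconds of whole-field ratio R, using only pre-stimulus frames because later ones contain response.
4. Require that window to predict the remaining unstimulated trace, since poor extrapolation can add error. If it passes, integrate R(t)·D(0)/D(t) above rest. If not, investigate before comparing groups.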